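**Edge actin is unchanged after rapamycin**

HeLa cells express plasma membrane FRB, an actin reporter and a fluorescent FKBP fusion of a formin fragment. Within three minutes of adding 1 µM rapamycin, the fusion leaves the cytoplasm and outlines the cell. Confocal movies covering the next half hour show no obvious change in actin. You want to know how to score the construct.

Score these movies as usual. A negative result can mislead when actin holds a fusion away from its anchor, and such proteins need releasing with latrunculin. Yours reached the membrane in three minutes, so delivery worked and depolymerization is unnecessary.

Divide mean actin intensity in the outer 1 µm by mean cytoplasmic intensity over time, inspect both regions separately, and compare with vehicle-treated cells. If the traces match, report no detectable actin gain after recruitment under these conditions. The fragment could still be active in other circumstances.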